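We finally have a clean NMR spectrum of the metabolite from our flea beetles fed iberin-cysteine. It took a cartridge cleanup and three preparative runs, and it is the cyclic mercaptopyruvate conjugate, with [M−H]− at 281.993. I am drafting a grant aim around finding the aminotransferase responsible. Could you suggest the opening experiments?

Written now, your aim could credit an aminotransferase with nitrogen loss that happened during purification. A 4-amino analogue can spontaneously yield your compound, although the evidence is confined to sulforaphane in one beetle species. Begin with LC-MS of fresh, untreated fecal extract, checking for an earlier reversed-phase peak at 281.009. Follow with [¹³C₃,¹⁵N]cysteine-labeled conjugate. Should that peak gain four daltons, the nitrogen survived, and the aim should lead with amino-group oxidation. Lead with aminotransferases if neither fresh extracts nor brief incubations show it and turnover depends on a keto acid.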